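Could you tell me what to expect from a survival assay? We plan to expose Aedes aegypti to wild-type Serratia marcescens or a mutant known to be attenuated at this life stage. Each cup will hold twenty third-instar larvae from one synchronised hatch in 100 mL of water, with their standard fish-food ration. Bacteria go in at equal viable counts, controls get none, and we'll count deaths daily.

Age differences are the common worry, but your synchronised hatch deals with them. The design does resemble a troublesome kind, in which animals can't eat or drink without taking the treatment, so that going short adds to the apparent harm. Adult mosquitoes whose only drink is dense bacteria in sugar die sooner than those with separate water, and the gap between strains narrows.

That problem belongs to an animal living in air and relying on a feeder for its fluid. Yours are larvae, immersed in fresh water and fed as usual, so it doesn't apply.

Expect survival to be lowest with the wild type, provided the dose is enough to kill, and closer to the controls with the mutant. I can't predict the size of that gap. Run the cups as planned, and compare the curves with cup included in the model.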